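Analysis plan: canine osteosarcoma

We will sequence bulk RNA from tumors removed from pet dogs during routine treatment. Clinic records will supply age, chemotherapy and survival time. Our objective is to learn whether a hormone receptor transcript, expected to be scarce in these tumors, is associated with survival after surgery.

A single quantification could conceal dependence on processing. In human tumors, pipeline choice reorders patients for the weak gene LHFPL5 and can alter significance. Whether our transcript behaves similarly needs checking, and the following is one reasonable way.

STAR-based quantification is designated primary now, with Salmon secondary. Each log-scale measure will be standardized within the same dogs and entered into an identical Cox model. We will publish both hazard ratios, 95% intervals, the Spearman correlation and the proportion crossing the median. If conclusions diverge, we will retain the primary estimate and describe it as source-sensitive.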